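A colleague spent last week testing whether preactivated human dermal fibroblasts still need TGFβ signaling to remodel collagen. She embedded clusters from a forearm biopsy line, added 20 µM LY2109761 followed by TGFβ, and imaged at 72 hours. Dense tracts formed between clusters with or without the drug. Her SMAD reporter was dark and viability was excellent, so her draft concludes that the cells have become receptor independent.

Checking one generous dose against SMAD and viability is customary, but both checks can pass while the drug drives remodeling. LY2109761 suppresses remodeling near 2 µM, yet induces it through MEK–ERK at 20 µM. Her conclusion is therefore premature. She should measure tracts at 0.25, 0.74, 2.2, 6.7 and 20 µM, with and without TGFβ, keeping DMSO matched. Suppression that disappears at higher doses, together with drug-only remodeling above vehicle, would implicate the inhibitor. The turning point is poorly established, so her own curve should set the dose.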